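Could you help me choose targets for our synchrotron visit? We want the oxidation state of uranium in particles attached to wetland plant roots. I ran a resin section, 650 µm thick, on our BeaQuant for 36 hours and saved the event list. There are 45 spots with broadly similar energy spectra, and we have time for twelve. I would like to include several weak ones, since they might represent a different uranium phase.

Your section is 650 µm thick, well above the roughly 100 µm below which air pockets seldom cause trouble. In a gas detector, these pockets can produce weak spots without any radioactivity, so your second phase could be empty holes. Similar spectra do not exclude that, and neither would repositioning the section, because pockets move with it.

Choose targets by their timing. For all 45 spots, sort the events into about 25 equal intervals, starting from the very beginning of the run. Shortlist those with level rates. Set aside those that rise for hours and plateau, suggesting pockets, and those that fade or jump, suggesting dust or discharges.

To judge scatter, compare Σ(n − m)²/m with chi-square on one fewer degree of freedom than you have intervals, where n is each raw count and m is their mean. Combine intervals until m exceeds five, and regard sparse, flat traces as unresolved.

Then check the shortlist against an electron image for voids, and pick your twelve from both weak and strong steady sources.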